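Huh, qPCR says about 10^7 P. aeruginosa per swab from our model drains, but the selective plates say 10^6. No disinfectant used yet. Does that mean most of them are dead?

No, a tenfold gap is common for biofilm samples and doesn't by itself show that most are dead. qPCR counts DNA copies, while plates count clumps or cells that grow on that medium.

My first bet is clumping, since an aggregate of fifty live cells makes one colony. Next comes extracellular DNA, which is abundant in Pseudomonas biofilms, along with DNA from some dead cells. Selective agar can also miss starved or stressed cells. Check the arithmetic too, because a 16S target has four copies per genome, and the two methods need correcting to the same swab volume.

To separate these, split one fresh swab suspension. Plate it before and after vortexing with glass beads and a few minutes in a sonicating bath, using both selective and nonselective agar, and read at 24 and 48 hours. A rise after dispersal points to clumps. More Pseudomonas on nonselective agar points to the medium, though you'll need to identify colonies if the drains are mixed. If you use PBS with LB-triclosan plates, a pairing that can undercount live P. aeruginosa, see whether collecting and diluting a second swab in cool LB helps. Run qPCR with and without propidium monoazide, including a heat-killed control. A large drop indicates free DNA or membrane-damaged cells.

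If a steady gap remains, record it as your baseline. Use plate counts, with a validated neutralizer, as the main measure once you start disinfecting, because DNA persists after killing.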